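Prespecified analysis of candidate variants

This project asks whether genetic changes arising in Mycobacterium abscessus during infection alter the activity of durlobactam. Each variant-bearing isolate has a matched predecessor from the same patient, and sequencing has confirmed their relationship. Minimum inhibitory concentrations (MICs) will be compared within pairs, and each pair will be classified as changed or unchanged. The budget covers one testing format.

Classification will rest on agar dilution. Liquid testing can compress a greater than sixteenfold increase, typical of PonA1 loss, into a single dilution or none, so an unchanged broth MIC will never justify an "unchanged" label. Partners will be grown together for five days on Middlebrook 7H10 with serial twofold durlobactam concentrations reaching at least 128 mg/L. We will calculate variant MIC divided by predecessor MIC and call values of four or above "changed" once confirmed in a separate experiment. This cutoff describes a laboratory phenotype whose bearing on patient outcomes is unknown.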